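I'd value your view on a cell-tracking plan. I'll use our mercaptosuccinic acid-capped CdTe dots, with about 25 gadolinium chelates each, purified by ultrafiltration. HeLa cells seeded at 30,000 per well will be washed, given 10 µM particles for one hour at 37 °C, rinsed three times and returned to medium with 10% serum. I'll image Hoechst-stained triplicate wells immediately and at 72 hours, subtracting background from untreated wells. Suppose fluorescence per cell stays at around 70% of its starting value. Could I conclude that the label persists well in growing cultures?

I first want to know what perfect retention would look like. HeLa cells double roughly daily and share their particles between daughters, so after 72 hours I'd expect about 12–25% of the starting fluorescence per cell, even with no loss. At constant brightness, 70% allows only about half a doubling.

That makes me suspect toxicity. A 10 µM particle dose, with roughly hundreds of cadmium atoms per dot, means millimolar total cadmium. Mercaptosuccinic acid is a poor barrier to dissolution in acidic lysosomes, and releasing even a small fraction could arrest or kill cells. Ultrafiltration cannot prevent that later release, while the chelated gadolinium worries me much less. Dead cells would detach, leaving bright, undivided survivors to be imaged.

I also wonder whether surface changes could brighten the dots, but offsetting division would take roughly three- to sixfold brightening, and acidic compartments usually quench these particles.

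So I couldn't conclude that the label persists in growing cultures. The likeliest reading is that the labelled cells largely stopped dividing. I'd count the Hoechst nuclei at both times against untreated wells, add a viability stain, and titrate down towards tens of nanomolar until growth matches. Then I'd judge retention from fluorescence per cell multiplied by cell number.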